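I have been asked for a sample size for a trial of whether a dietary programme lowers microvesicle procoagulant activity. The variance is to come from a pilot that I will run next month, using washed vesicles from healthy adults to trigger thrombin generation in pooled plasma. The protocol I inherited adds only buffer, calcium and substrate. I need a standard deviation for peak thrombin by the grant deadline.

Healthy vesicles alone will barely overcome the pool's tissue factor pathway inhibitor (TFPI). Even without corn trypsin inhibitor or phospholipid, unfinished, erratic curves would contaminate my standard deviation. I'll therefore block TFPI with inhibitory antibodies for 15 minutes at 37°C, titrating from 100 µg/mL and treating calibrator plasma identically. I'll collect the pool in low-contact-activation citrate tubes to keep blanks flat. That choice has thinner support, so I'll check for flat treated blanks and finished sample curves over 90 minutes before estimating any variance.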